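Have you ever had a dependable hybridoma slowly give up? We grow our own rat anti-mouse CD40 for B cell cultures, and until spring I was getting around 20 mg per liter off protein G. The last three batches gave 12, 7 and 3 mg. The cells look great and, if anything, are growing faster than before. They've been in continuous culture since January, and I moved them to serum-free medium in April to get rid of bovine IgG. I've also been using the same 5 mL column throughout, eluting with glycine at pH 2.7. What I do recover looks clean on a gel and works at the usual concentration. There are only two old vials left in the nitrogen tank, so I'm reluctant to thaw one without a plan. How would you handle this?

Faster growth with falling yield suggests that nonproducers are taking over. Serum-free medium is the next suspect, then a worn column.

Before thawing, stain fixed, permeabilized cells for rat IgG, and run a rat IgG ELISA on supernatant and flow-through. A negative cell population means you should subclone. Uniformly positive cells with low titer suggest the medium, so try ultralow IgG serum. Antibody in the flow-through calls for fresh resin.

Freeze some current cells now, then plate three 96-well plates at 0.5 cells per well with serum and cloning supplement. Screen at 10 to 14 days. If none produce well, thaw one vial into the original medium, bank ten vials promptly and subclone from that. Check for mycoplasma before banking, and restart from frozen stock every two months.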